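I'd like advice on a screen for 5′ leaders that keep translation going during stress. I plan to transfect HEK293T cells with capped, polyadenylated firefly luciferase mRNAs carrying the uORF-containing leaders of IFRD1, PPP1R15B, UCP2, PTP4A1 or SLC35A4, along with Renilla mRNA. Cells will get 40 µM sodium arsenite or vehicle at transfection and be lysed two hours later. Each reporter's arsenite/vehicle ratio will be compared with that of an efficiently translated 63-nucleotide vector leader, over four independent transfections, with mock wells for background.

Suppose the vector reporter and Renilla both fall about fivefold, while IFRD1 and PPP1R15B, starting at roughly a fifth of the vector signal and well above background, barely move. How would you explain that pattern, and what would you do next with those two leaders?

My first question is whether these two reporters only look resistant because they start low. A fivefold fall takes the vector to about where they began, so could that level be a floor? It isn't a detection floor, since both are well above background and a further fall would be visible. Nor does weak translation automatically protect an mRNA: reducing the supply of initiation-ready ribosomes should generally reduce its output too. A different rate-limiting step might buffer the decline somewhat, but it would have to absorb almost the whole fivefold effect. That seems less likely than regulation by the uORFs.

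Could I be seeing luciferase made before the stress began? The mRNA and arsenite arrive together, so there is no existing enzyme pool, and any early window is shared with the vector. The common firefly coding sequence also argues against effects on the enzyme, while Renilla falling in the same wells shows that those cells were stressed.

I would therefore read this as real, leader-dependent resistance. Most likely the uORFs suppress the main coding sequence normally, and eIF2 phosphorylation lets a larger share of scanning ribosomes reach it, offsetting the overall loss of initiation. That is about a fivefold advantage over the vector, with absolute output maintained but not induced.

Next I would mutate the uORF start codons in IFRD1 and PPP1R15B, individually and together where there are several. I expect removal of the critical uORF to raise basal output and restore arsenite sensitivity. A uORF-free leader weakened to a similar baseline would separate uORF action from low output in that comparison. I would also check reporter RNA levels, and test eIF2 dependence with ISRIB and an independent trigger such as thapsigargin. Both leaders merit that follow-up.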